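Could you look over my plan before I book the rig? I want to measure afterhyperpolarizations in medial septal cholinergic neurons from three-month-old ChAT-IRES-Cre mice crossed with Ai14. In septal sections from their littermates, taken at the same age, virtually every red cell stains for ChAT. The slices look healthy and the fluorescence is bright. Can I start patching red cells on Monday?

The usual approach is to patch whatever glows, which can mislead because a cross permanently marks Cre expression from any age. With Vgat-IRES-Cre, it can label most basal forebrain cholinergic neurons, so there you would inject adults with about 30 nl of Cre-dependent AAV and wait four weeks. ChAT crosses, however, are usually about as specific as virus. Labs' results vary, which makes staining necessary, but yours already confirms the label in the right region at the right age. Go ahead on Monday, excluding any mouse with obvious off-target expression.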